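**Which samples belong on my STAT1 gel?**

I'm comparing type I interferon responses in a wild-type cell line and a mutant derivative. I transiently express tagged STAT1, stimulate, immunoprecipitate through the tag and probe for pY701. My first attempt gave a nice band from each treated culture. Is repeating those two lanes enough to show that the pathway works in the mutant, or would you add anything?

**Best answer:** Add untreated samples of both lines, plus a receptor knockout with and without interferon, all transfected identically. Simply overexpressing STAT1 can put phosphate on Y701, so even a badly impaired mutant could give your result. Immunoprecipitation brings that background along.

People often assume that any resting signal comes from interferon triggered by plasmid DNA, and that knockout lanes must therefore be blank. Secreted interferon may contribute, but the band can persist in mouse fibroblasts lacking IFNAR1. The evidence is narrow, and it isn't a universal rule: phosphorylation can require interferon signaling in U3A and Huh-7 replicon cells. We don't know what explains the difference, so your own controls have to decide.

Also blot your inputs, including empty-vector and untransfected samples. Work out pY701/total STAT1 per lane, then treated/untreated per line. You want a large increase in wild type and roughly one in the knockout.

If the knockout has a substantial band, less plasmid is worth trying, though unvalidated. Better still, skip transfection and probe endogenous STAT1.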